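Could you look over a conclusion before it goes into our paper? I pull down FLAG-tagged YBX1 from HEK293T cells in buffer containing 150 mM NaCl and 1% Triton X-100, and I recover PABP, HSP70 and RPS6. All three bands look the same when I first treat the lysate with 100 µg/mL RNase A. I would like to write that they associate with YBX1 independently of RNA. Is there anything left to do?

Your only digestion was at 150 mM NaCl. At that concentration, a compact messenger ribonucleoprotein particle can withstand even your dose of RNase A, so partners attached through RNA may stay put. Higher salt appears to loosen the packing and let the enzyme in.

Before writing that sentence, digest at 150, 450 and 600 mM NaCl, with a no-RNase tube beside each. The salt must be present during digestion. Keep the enzyme at 100 µg/mL and measure surviving RNA, because salt also changes its activity. Then immunoprecipitate and wash all six samples alike.

At each concentration, divide the digested partner/YBX1 ratio by the undigested ratio, using about four independent lysates. A value near one that drops at high salt indicates a protected RNA bridge. A value that stays near one supports a protein-mediated association, although persistent PABP needs checking with RNase I because RNase A cuts poly(A) poorly. If salt alone removes a partner, try an intermediate concentration.

Evidence for this protection is narrow, so let these tubes tell you whether it applies to YBX1.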